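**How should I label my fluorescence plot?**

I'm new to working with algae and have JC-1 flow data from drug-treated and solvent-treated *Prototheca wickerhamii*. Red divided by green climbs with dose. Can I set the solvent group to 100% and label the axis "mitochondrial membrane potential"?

**Best answer:** Label it "relative JC-1 red/green ratio". In your organism, the depolarizer CCCP can push that number upward too, so climbing values needn't mean greater potential. How widely this happens is unknown.

Test your protocol by staining CCCP-treated cells beside the others. Subtract background and divide each ratio by the solvent ratio. Unless CCCP lands clearly under 1, claim only a possible mitochondrial effect with no direction. Reading the axis backwards is also unjustified, as the dye could be responding to something else. Even if CCCP passes, verify direction using another uncoupler-checked probe.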